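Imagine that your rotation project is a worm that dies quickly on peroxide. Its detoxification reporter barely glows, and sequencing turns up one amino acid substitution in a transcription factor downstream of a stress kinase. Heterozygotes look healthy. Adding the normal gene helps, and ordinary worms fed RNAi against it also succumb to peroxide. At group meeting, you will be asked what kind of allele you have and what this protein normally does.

You probably want to answer, "Loss of function in an activator." But picture a protein that represses until the kinase turns it into an activator. Remove it, and worms die because they cannot induce their defenses. Lock it in the repressing state, and they also die. The locked version can even be recessive and rescuable, perhaps because normal protein outcompetes it. Everything you have fits both stories.

So first, and most important, take the protein away from the mutant. Put mutant and wild type on RNAi and on empty vector, and score glow and survival separately. Removing a dead protein should do nothing. If the glow returns, that protein was causing the darkness. Expect survival to rise only toward that of a null. If nothing changes, verify the knockdown before concluding anything.

Second, get nulls, preferably two independent ones. If RNAi restored the glow, you can mutagenize your mutant, pick bright descendants and look for stop codons within the gene.

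Third, call your allele m, and compare m/m, m/+, m/null, null/+ and null/null with wild type. Simple loss cannot be worse than complete absence. If m/m and m/null are both worse than null/null, the product does harm, however healthy m/+ looks.

Fourth, measure several endogenous targets in nulls and wild type, with and without peroxide. Lost induction shows a positive role. Normal resting expression leaves repression possible, because resting signaling may already relieve it.

Fifth, cross your null to a kinase null. If the kinase mutant's low basal expression recovers, the factor represses when signaling is absent. Add lost induction, and you have evidence for a switch. The double should resemble the factor's single null, and weaker suppression suggests other kinase outputs. Put the normal factor back to check that expression falls again.

The evidence for this trap comes from one gene, so we cannot say how common it is. If your allele is never worse than the null and effective knockdown fails to revert it, call it loss of function. Until you know, tell the group you have a recessive missense allele and describe its phenotypes.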